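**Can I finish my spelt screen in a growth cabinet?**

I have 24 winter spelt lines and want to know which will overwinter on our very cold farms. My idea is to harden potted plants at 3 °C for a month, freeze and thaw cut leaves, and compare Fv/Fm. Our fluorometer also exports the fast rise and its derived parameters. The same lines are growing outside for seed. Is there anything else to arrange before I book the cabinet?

**Best answer:** Use the outdoor plants, and wait until late winter. Hardening above zero may give you tidy differences that say little about survival. Leaves become better predictors after weeks of natural frost, even when you pick only undamaged ones.

Before spring growth, bag about ten sound leaves per line with ice. Take them from 0 to −18 °C in darkness, hold for four hours, and return to 2 °C, ramping at 1.5 °C per hour both ways. Measure after 30 minutes of dark adaptation at room temperature.

From the export, take TRo/CS (trapping), ETo/CS (electron transport), and RC/CSo and RC/CSm (reaction-center densities). High values indicate hardiness more consistently than Fv/Fm does.

Then plot each against dissipation, DIo/CS = Fo − TRo/CS, with one point per line. You want four downward slopes, and you need no survival scores to see them. If any slopes upward, the plants probably need longer outside, so collect again.

Support for this comes from wheat and triticale at one cold site, and the cabinet evidence is thin. Check your best and worst spelt lines with whole-plant regrowth tests.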